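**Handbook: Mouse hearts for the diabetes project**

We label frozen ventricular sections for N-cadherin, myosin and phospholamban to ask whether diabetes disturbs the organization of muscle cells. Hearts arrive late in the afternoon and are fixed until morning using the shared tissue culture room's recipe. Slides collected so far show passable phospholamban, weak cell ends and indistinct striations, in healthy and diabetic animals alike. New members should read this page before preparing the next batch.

Slides like these can arise when glyoxal containing acetic acid is carried over from cell work. Acid harms disc labeling more than sarcoplasmic reticulum labeling, so acceptable phospholamban can hide poor fixation.

1. **Omit acetic acid and ethanol.** Mix 3 mL of 40% glyoxal into 37 mL PBS and note the pH. This 3% solution matters most, because acid can cost most of the N-cadherin contrast.
2. **Perfuse PBS, then fixative, through the left ventricle.** This clears blood before overnight immersion at 4°C.
3. **Wash and use 15%, then 30% sucrose, for a night apiece.** Sucrose limits freezing damage.
4. **Treat sections for an hour with 0.5% Triton X-100 and 0.2% Tween-20 in PBS.** This admits antibodies during subsequent staining.
5. **Question myosin or phospholamban that outlines the plasma membrane.** That pattern suggests artifact.
6. **Compare peak-to-valley ratios with short and overnight paraformaldehyde fixation.** Support for the recipe is limited, and some targets, such as periostin, may gain nothing. Test additives individually for each new antibody.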